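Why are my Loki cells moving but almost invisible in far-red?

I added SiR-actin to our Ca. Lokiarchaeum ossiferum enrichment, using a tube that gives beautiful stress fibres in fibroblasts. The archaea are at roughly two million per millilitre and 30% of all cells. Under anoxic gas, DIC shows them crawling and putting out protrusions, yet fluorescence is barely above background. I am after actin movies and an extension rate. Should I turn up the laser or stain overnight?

Dim movies of active cells are what you get when a probe that suits eukaryotes labels Asgard actin poorly. SiR-actin behaves this way in Lokiarchaeum, and so does FastAct_X. Weaker binding is a plausible reason, although poor uptake has not been ruled out.

Change the reagent to plain SPY650-FastAct, checking that the label has no X. Mix one part stock into a thousand parts culture, seal it anaerobically in a bare glass chamber, and give it three hours or more. Then take a frame every 10–30 seconds at 640 nm, near 22 °C under anoxic gas, with just enough laser to see protrusions. Bacteria and unstained archaea should remain dark, and 100–250 ng/ml swinholide A should weaken the signal in a separate aliquot.

For the extension rate, use DIC on dye-free cells from the same bottle, and read length change over time from kymographs aligned on the cell body. FastAct cuts growth speed roughly in half. That figure is tentative, so report your own stained-to-unstained ratio too.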